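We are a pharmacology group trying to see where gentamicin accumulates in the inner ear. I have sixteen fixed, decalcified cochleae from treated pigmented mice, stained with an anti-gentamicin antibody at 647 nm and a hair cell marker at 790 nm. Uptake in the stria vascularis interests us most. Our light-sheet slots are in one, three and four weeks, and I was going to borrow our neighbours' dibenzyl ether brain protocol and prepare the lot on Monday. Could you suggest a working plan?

The stria vascularis becomes fluorescent by itself when a cochlea stays in dibenzyl ether (DBE) beyond one to two weeks. This affects 790 nm most consistently, but also your drug channel, and it can be brighter than true staining. Your second and third slots could show convincing uptake that isn't there, however well the dyes last. Shuffling the samples or subtracting nearby background would not rescue them.

Since you want a single preparation day, I would switch to ethyl cinnamate (ECi), in which staining and background stay steady for several weeks.

First, try one cochlea with the recipe below. ECi leaves more strial pigment, so make sure you can detect gentamicin there before committing the rest. Keep every tube off the rocker and shaker, or you may tear the organ of Corti. An occasional inversion while dehydrating is enough.

Remove surplus bone and vessels, and set each cochlea in 1% low-melt agarose with its modiolus at right angles to the optical path. Allow an hour in each of 20, 40, 60, 80 and 100% ethanol, then a night in fresh absolute ethanol. Transfer straight to ECi for at least another night, and keep the vials in darkness at room temperature.

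If pigment defeats you, use DBE in three separate batches, starting dehydration about three days before each slot. After the ethanol, use two parts dichloromethane to one part ethanol for three hours, neat dichloromethane twice for 15 minutes, and DBE for roughly a day. Image each batch within the week. Later batches can wait in PBS with azide, dark at 4 °C, though that is unvalidated. So is prolonged ECi storage after DBE.

Either way, carry no-primary cochleae alongside, and graph their regional intensities against days stored for each channel. These time limits are rough observations from one laboratory, so stop trusting stored samples at the point where control stria begins to brighten.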